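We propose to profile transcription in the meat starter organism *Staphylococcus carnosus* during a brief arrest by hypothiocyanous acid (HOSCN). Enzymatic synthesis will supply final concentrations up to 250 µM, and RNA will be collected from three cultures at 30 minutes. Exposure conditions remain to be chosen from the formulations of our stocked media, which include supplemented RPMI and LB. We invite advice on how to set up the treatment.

Review. The authors intend to choose conditions by reading formulations, with little room to raise the dose afterwards. A formulation suggests what might consume a reactive agent, but says little about how tolerant the cells will be. Such a reading would favour RPMI, which has little reduced thiol. Should growth continue at 250 µM, the authors might call the species resistant and abandon a workable project.

The same reasoning fails for *S. aureus* COL. That strain is delayed for 60–120 minutes by about 135–250 µM HOSCN in LB, but scarcely at all by 250 µM in RPMI with iron and glutamine. As this is an unexplained property of one strain, it supplies only a starting point for *S. carnosus*.

I recommend beginning in LB, with 0, 95, 135, 175 and 250 µM at an OD540 of 0.5 and matched volumes. Include RPMI at 0 and 250 µM from the same batch. After four hours of readings, adopt the medium and dose that delay growth beyond the harvest without lowering viable counts.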